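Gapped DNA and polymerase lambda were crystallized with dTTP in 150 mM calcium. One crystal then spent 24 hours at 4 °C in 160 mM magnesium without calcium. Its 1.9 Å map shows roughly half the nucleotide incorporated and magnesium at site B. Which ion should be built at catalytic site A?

Diffraction averages the ions present at freezing, while product accumulates throughout soaking and site B can exchange separately. Site A can therefore remain about 70-80% calcium despite both observations.

Calcium contributes 18 electrons and magnesium 10, so a full site with calcium fraction f scatters like 10 + 8f electrons. If calcium alone refines to occupancy p, then f ≈ (18p − 10)/8.

Refine a 0.7 calcium, 0.3 magnesium mixture first, keeping the total at most one. That starting ratio has slender support, so check it against your calculated f.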